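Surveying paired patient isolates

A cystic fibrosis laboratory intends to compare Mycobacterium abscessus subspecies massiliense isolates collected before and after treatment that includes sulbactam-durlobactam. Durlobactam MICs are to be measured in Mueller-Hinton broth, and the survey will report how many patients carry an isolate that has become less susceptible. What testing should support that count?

In type strain derivatives, PonA1 loss raises the durlobactam MIC over sixteenfold on five-day 7H10 agar, yet at most twofold in three-day 7H9. Could Mueller-Hinton broth similarly conceal resistance in massiliense? Quite possibly, so check.

Spot suspect pairs (15 µL, OD600 0.05) on 7H10 with twofold dilutions from 1 to at least 128 mg/L and drug-free controls. Before changing routine testing, run one pair in duplicate on agar and in broth, reading days three and five. A fourfold broth rise makes broth adequate for that isolate and day. Add agar before counting any suspect pair as unchanged.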